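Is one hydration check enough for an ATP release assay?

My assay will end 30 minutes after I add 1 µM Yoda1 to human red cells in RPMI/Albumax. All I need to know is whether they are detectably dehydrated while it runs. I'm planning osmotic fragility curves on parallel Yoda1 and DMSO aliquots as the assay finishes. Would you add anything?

Keep your paired 30-minute measurement. Samples at 6 and 24 hours matter when you want to know whether Yoda1 eventually dehydrates cultured cells, since that takes about 6 hours to show in RPMI/Albumax. Your question ends with the ATP assay, and later samples cannot tell you about hydration during it.

Expect the curves to overlap, bearing in mind that a slight water loss could fall below the test's sensitivity. If they do overlap, report that osmotic fragility showed no detectable dehydration by the end of the assay.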